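The inverted cage-top test is meant to reveal weakness by timing how long a mouse hangs on. Yet neurologically impaired mice can last as long as healthy ones, probably by staying still, hooking their hind paws and wrapping their tails around the bars. A single thin rod exposes the impairment.

Worm geneticists look for faulty contraction of the fertilization pouch by counting pouches with an embryo inside. A knockdown can look normal in crawling worms but retain embryos in immobilized ones, possibly because crawling helps push them out. Both tests record an outcome that the animal may have another way of achieving.

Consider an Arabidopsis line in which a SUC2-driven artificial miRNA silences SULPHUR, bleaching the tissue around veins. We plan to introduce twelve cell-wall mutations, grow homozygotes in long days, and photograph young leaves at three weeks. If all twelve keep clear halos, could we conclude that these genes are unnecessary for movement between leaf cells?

A halo records arrival without recording the journey. Where two routes supply one outcome, losing either may change little, and the lost route seems unimportant.

Here the halo corresponds to hang time or the empty pouch, and local spread to grip or contraction. The likely helper is the phloem. RNA from companion cells enters it mostly through primary plasmodesmata and unloads in young leaves. This probably explains why mutants deficient in secondary plasmodesmata can retain halos, so we could wrongly dismiss real movement genes.

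Express the RNA from the epidermal ATML1 promoter instead. It must then cross secondary plasmodesmata to bleach the mesophyll. Look for partial regreening, measuring chlorotic area over rosette area against the parent, ideally with SULPHUR still silenced in isolated epidermis. If a mutant has less of the miRNA, compare its mesophyll/epidermis ratio with the parent's before rejecting it. A lower ratio suggests impaired movement.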